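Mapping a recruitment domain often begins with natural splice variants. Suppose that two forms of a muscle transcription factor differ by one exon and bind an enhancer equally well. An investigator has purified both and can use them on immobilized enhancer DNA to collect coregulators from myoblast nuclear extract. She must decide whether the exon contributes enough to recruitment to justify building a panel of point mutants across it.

That decision requires a separately chosen input for each variant. Excess factor can reduce coactivator yield even when DNA is unsaturated and free protein was removed beforehand. Optima may differ several-fold, so at matched loading an overloaded variant can seem to lack a recruitment domain. The effect's prevalence is unknown and must be checked directly. Run a twofold series of each variant through the complete assay, subtract the no-factor background, and select the least protein that recovers a known common coactivator near its maximum. Build mutants only if the variants differ at those inputs and adjacent ones.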